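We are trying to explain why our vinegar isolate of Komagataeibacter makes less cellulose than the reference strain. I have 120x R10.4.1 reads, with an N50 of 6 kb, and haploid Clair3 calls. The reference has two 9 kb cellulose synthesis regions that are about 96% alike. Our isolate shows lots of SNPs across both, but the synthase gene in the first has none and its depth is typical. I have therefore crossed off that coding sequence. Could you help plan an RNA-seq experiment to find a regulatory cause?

Put the synthase back among your candidates before paying for RNA-seq. Where long copies also carry dense variation, reads can align to the wrong one. The real allele then shares the pileup with the other copy's base, and Clair3 may emit no variant. A two-way exchange preserves depth. Your existing reads may be enough to check this.

1. Define the repeat boundaries. Align the reference to itself with `nucmer --maxmatch --nosimplify`, then run `show-coords -rTH -I 60`. Remove matches of a region to itself and merge the remaining intervals.

2. Tally differences in 100 bp windows and compare both regions with the genomic background. Include uncalled pileup differences, since the VCF may understate them.

3. Examine base counts throughout both copies. An unchanged synthase should show almost uniform reference support. Mixtures well beyond single-copy noise suggest misplaced reads, especially if one allele belongs to the other copy.

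4. Repeat the calling in Medaka with the matching basecaller model. Its advantage rests on very little evidence, so test any new calls in the next step. Most other callers can fail in the same way as Clair3.

5. Give most of your effort to reconstructing each copy. Use reads reaching far into unique flanks, ideally on both sides, or a de novo assembly that spans the region. Count the supporting reads, because most of yours are shorter than the repeat, and obtain longer ones if too few qualify. Confirm that the mixtures clear, then compare each consensus with the reference. If they persist, investigate an extra copy or a mixed culture.

6. Exclude a coding change only if that copy's own sequence supports doing so. Otherwise record that no variants were called and the gene is unresolved.

If a damaging change emerges, test it first. If the synthase really matches, go ahead with RNA-seq, using the resolved copies in your mapping reference.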